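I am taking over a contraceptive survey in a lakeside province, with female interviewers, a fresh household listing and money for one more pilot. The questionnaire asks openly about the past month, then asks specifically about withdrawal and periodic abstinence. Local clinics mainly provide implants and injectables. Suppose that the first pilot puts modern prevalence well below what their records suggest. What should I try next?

The questionnaire treats its categories unequally, since some are named and the others must be thought of unaided. Unaided answers can omit whatever a person doesn't see as current, or isn't yet comfortable sharing, so the unnamed categories are the ones liable to come out low.

Ours are all the modern methods. A woman may overlook an implant that asks nothing of her, or hold back a secret injection early in the interview. Those are only possible reasons, and the clinic records could be wrong too. Still, I might accuse the clinics of inflating their numbers when our own form had missed their clients.

I will spend the second pilot on naming every method. This can reveal considerable modern use, even twice the volunteered implant and injectable use in some places. Under most-effective-method coding it tends to add more modern users than traditional ones. Not every group finds this, so the pilot has to test it here.

Each woman, including those who deny any use, will hear a description of each method she hasn't mentioned, with the same one-month window. I will cross-tabulate her answers before and after, to separate newly found users from those adding a method. If implants or injectables jump, I will compare interviewers and ask for insertion or injection dates, because prompts may also invite overreporting.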